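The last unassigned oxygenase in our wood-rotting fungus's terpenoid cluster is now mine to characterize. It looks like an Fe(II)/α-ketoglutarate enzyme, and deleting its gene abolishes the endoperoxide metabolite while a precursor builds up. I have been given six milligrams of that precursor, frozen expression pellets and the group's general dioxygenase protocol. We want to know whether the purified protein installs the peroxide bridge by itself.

I am hoping for an O–O bond, so I should think about what could destroy it. General protocols call for 50–100 µM Fe(II), and my 10 µM enzyme would leave most of that unbound. Loose ferrous iron can rearrange a peroxide into something of identical mass. I might spend all six milligrams solving the wrong structure.

So I will purify without chelators and let the copurified metal do the work, supplying only substrate, α-ketoglutarate and ascorbate in buffer. One comparison vial gets 100 µM FeSO₄. Controls with EDTA or without α-ketoglutarate will probe cofactor dependence, although tightly held iron may resist chelation. After an acid-free quench, I will look for a change in retention time at the same mass.

The case for blaming free iron is largely inference, which I can test by treating a little product with Fe(II) and ascorbate without protein. Whichever condition preserves the product gets the remaining precursor. Then I will run NMR and try hydrogenolysis over palladium on carbon, looking for +2.016 Da while remembering that the diol may rearrange.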